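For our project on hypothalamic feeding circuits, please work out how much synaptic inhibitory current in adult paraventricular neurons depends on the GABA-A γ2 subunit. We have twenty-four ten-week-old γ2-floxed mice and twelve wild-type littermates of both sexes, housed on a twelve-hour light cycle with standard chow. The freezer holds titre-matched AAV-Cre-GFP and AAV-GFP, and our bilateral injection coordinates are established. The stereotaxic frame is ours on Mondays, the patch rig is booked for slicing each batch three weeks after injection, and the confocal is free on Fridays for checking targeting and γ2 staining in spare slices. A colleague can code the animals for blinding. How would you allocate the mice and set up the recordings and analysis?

The animals I have already supply the comparisons I need. Cre against GFP in floxed mice tests the deletion, while Cre in wild-type littermates shows whether the enzyme itself alters inhibition. Matched titres make a difference in viral load an unlikely explanation.

Some virus may spread beyond the paraventricular nucleus into nearby GABA neurons and change their firing. Recording miniature currents in tetrodotoxin largely removes that influence, and the Friday imaging will show the spread. Existing γ2 protein also has to turn over after recombination. Three weeks is probably enough, and the planned staining will reveal substantial persistence, so I see no reason to move the rig bookings.

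The remaining subunits could still assemble into receptors that drift away from synapses or give smaller, slower events. Some events may then drop below detection, so amplitude alone could understate the loss, and lower frequency would not prove a presynaptic effect. Charge per second captures both changes reasonably well. Any surviving current might include compensation, which means I am measuring dependence on γ2 after three weeks without it. None of this calls for another experimental group.

I will go ahead with twelve floxed mice given Cre, twelve given GFP and twelve wild types given Cre, randomized within sex and litter and coded by my colleague. Each of six Monday batches will contain two mice per group, sliced in balanced order three weeks later at a consistent time of day. I will record four to six GFP-positive neurons per mouse at −70 mV with a high-chloride internal, tetrodotoxin and glutamate blockers, confirming the events with gabazine and applying preset targeting and access-resistance criteria. The primary outcome will be miniature charge per second, retaining healthy silent cells, with frequency, amplitude and decay secondary. A mixed model with mouse as a random effect, adjusted for sex and batch, will give the percentage reduction against floxed GFP controls and its confidence interval, read alongside the wild-type Cre result.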